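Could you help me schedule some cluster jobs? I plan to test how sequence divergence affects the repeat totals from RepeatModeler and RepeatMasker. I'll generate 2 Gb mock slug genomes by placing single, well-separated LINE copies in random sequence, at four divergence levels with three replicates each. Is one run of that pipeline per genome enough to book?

Yes, though it's sensible to ask what a total includes when one selective tool produces it. Such a tool reads low if part of its target takes a form it can't recognise. In real slug assemblies, long satellite arrays can escape this pipeline, which is why they need Tandem Repeats Finder after interspersed hardmasking, with the additions included in both total and softmask.

That failure requires arrays to be present. Your repeats are isolated LINE copies, and random sequence won't generate long satellites. Everything you insert belongs to the category these programs search for, and any copies lost through divergence are the effect you want to measure.

Book the twelve runs. Keep their settings identical, build a fresh library for each genome, and compare each masked total with the amount you inserted.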